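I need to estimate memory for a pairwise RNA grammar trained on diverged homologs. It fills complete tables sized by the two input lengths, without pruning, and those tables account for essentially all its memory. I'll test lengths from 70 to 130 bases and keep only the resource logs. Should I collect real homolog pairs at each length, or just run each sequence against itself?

Most people would worry that identical inputs let the aligner take shortcuts, but yours fills every cell regardless.

You would, though, be giving a trained model cases unlike its training set, and it would interpret them by the old standards. Such a grammar probably learns to associate conservation with pairing. Against itself, a sequence is wholly conserved and can acquire extra predicted pairs, so positive predictive value falls below the single-sequence level while sensitivity stays put.

That may well happen in your runs, but it matters only if the answer depends on the structures. Your tables occupy the same space whichever pairs are chosen, and you're keeping only the logs. Run each sequence against itself, record peak memory across the range, and base your request on the longest inputs.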